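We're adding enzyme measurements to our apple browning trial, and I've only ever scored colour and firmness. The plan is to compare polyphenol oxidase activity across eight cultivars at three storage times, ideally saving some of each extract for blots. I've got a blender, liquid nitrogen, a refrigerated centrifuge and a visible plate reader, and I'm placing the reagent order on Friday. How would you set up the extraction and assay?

I'd make extracts from frozen powder and follow 4-methylcatechol oxidation in the plate reader. Take four replicates per cultivar and time, each pooling peeled flesh from three apples. Freeze immediately in liquid nitrogen, store at −80 °C and grind frozen, using a mortar unless your blender is rated for it.

Mix 1 g powder with 3 mL cold 100 mM sodium phosphate, pH 6.5, containing 0.1 g insoluble PVPP to bind phenolics, 0.5% Triton X-100 to release the enzyme, and EDTA-free protease inhibitors. Leave out ascorbate, which delays colour formation. After 20 minutes on ice, spin at 15,000 g for 20 minutes at 4 °C. Immediately heat an aliquot in reducing SDS sample buffer and freeze it for blots.

Assay the same day in triplicate, adding 180 µL of fresh 20 mM 4-methylcatechol in citrate-phosphate, pH 5.5, to 20 µL extract. Read at 420 nm every 10 seconds for three minutes at 25 °C, a few columns at a time. Subtract a substrate-only blank and report the initial slope per gram fresh weight.

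Pilot your strongest and weakest browners first, checking that halving the extract halves the rate. Try 2 mM SDS in the assay too, which can reveal latent enzyme. Add a detergent-compatible protein assay and a plant PPO antibody to Friday's order.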